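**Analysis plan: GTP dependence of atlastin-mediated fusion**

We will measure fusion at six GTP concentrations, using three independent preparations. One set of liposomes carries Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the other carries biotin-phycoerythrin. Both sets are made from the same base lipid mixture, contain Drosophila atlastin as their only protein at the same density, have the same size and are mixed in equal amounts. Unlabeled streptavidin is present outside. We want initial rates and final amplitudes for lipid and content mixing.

Fusion amplitudes can depend on probe placement when the partners differ, as synaptobrevin and syntaxin-1–SNAP-25 liposomes do. One side might then extract dyes or fuse repeatedly more than the other, and both labeling orientations must be run. Here both partners have the same protein, density and base lipids. Exchanging the probes would recreate the same two batches, so we will use one arrangement and the standard analysis.

We will subtract the matching GTP-free trace and normalize each channel to its detergent value, omitting external streptavidin from the content calibration. Initial rates will come from the early linear portion, and amplitudes from a fixed final time.

To interpret lipid amplitudes, we will measure FRET efficiency E at several dye densities. For starting density x, one round of equal-sized fusion corresponds to [E(x) − E(x/2)]/E(x). Content mixing will be required before lipid mixing is described as complete fusion. Rates and amplitudes will be plotted against GTP concentration as means and standard deviations across preparations.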